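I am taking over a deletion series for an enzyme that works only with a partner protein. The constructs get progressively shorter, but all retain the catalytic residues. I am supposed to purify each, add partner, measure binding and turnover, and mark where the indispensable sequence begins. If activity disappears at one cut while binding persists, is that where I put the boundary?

Each reading will come from a protein that has had to fold and survive purification without its partner. A cut could spoil that ability while sparing catalysis, and I'd see the same blank. The longer constructs can't vouch for the shorter one, and a protein can bind without being functional.

I know this false negative occurs with the tailless ExoS catalytic domain from E. coli. It binds added 14-3-3β and remains inactive, yet the pair is active when made in one cell. How widely that extends isn't established, so my enzyme needs its own test.

At the cut where activity vanishes, I'll co-express the construct with its partner and purify the complex. Beside it I'll assay the same construct made alone and mixed, holding strain, induction, enzyme concentration and partner excess constant. A co-expressed, catalytically dead mutant will tell me whether a contaminant supplies the signal.

Constructs that already work by mixing can stay on that route. If co-expression alone gives real activity, I'll move past that cut and test the next deletion.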